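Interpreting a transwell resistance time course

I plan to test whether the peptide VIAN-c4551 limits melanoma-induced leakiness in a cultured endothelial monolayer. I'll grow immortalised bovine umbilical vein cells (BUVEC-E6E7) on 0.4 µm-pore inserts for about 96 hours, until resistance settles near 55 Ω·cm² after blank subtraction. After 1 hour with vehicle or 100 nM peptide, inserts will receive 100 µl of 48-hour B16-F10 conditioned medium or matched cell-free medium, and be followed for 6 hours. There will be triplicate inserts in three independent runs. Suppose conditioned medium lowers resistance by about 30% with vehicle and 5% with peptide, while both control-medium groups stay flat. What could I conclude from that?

Let's start with what the electrodes see. A 30% fall from 55 Ω·cm² is about 16 Ω·cm², or roughly 50 Ω if we use 0.33 cm² inserts. That is comfortably measurable. Cooling, added volume and electrode handling can all move the reading, but the control-medium inserts undergo the same steps and stay flat. The peptide-only group also tells us that the peptide and its vehicle aren't simply raising resistance and masking a fall.

Next we ask what else comes with those 100 µl. After 48 hours with B16-F10 cells, medium has less glucose, more lactate and probably a lower pH. Could it just conduct better? The medium's contribution to resistance would have to drop substantially, whereas metabolism changes total ion content only modestly and the addition is diluted in the well. Nor could 100 nM peptide reverse a conductivity change or buffer millimolar acid. Spent medium might contribute some biological stress, so we can't name the active factor, but the protection would still be real.

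Then we have the cells themselves. E6/E7 immortalisation and bovine origin could alter sensitivity to mouse tumour secretions or to the peptide, and this is a fairly loose barrier. However, all four groups share that background, and the cells would have shown both a response and its suppression. The choice of line limits how far we generalise, but it gives us no reason to think the difference is an artefact.

We could therefore conclude that pretreatment with 100 nM VIAN-c4551 largely prevents the loss of electrical barrier function caused by B16-F10 conditioned medium in these monolayers over 6 hours, reducing the fall by roughly five sixths. That supports your hypothesis in this model. Claims about protein leakage, tumour cell passage, reversal of established leakiness or human vessels would need their own experiments.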